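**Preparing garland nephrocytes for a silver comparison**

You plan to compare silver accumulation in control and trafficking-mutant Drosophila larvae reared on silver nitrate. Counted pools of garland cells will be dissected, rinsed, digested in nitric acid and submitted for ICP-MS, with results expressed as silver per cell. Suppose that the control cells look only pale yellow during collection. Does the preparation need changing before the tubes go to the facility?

**Assessment:** Pale colour is no reason to change this preparation.

**When colour matters:** It can interfere when formaldehyde-fixed garland cells are compared in brightfield photographs. Their silver inclusions may be only yellowish, and a short UV exposure apparently makes them brown. For that readout, all samples are given a matching 10 seconds of mercury-lamp light through the DAPI filter before imaging.

**Why this case differs:** Your cells will be digested, and the instrument will detect silver by its mass. The inclusions will no longer exist when the measurement is made. Whatever accounts for their colour, illuminating them would neither add nor remove silver atoms. Their appearance is also no sound basis for predicting the result or rejecting a pool.

**Action:** Rinse all pools consistently to remove silver carried over from food and gut contents. Include digestion blanks and cells from silver-free larvae, and follow the facility's usual calibration and recovery checks. Subtract the blank, then divide the silver in each digest by its cell count. Submit the samples as planned, with no UV step.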